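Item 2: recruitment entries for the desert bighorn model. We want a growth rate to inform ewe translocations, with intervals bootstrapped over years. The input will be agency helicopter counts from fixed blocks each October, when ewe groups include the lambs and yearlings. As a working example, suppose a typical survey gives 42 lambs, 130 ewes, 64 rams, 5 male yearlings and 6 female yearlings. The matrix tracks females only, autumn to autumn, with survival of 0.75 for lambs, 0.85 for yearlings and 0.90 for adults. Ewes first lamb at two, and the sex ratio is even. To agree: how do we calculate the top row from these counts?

A female lamb counted this October is roughly six months old. Next October she is a yearling, and the following spring she turns two and can give birth. So lambs contribute nothing to the top row, while yearlings and adults both contribute after surviving the year. Taken literally, the counts give 21 female lambs per 130 ewes, or 0.162, to be multiplied by each mother's survival. Early lamb deaths are already reflected in that ratio and need no further discount.

But when the helicopter passes over her as a yearling, she is nearly adult in size and running in a bunch of ewes. Her brother runs beside her with horns much like theirs. Either could easily be called a ewe. With survival of 0.75, a typical crop of 42 lambs should leave about 31 yearlings, yet only 11 are recorded.

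Could the other twenty be elsewhere? They travel with the ewes, so they should be seen about as often, and young males joining rams would not explain the missing females. One poor cohort would not explain a typical survey either. Misclassification seems likeliest, and it would pad the denominator with animals that cannot have lambed. Bootstrapping over years would preserve that bias.

The sturdier count is ewes plus all yearlings, 141. Subtracting 31.5 expected yearlings leaves 109.5 adult ewes and 0.192 female lambs per ewe. That moves growth from about 1.00 to 1.02, which matters when deciding whether any ewes can be spared. However, if the yearling counts are right, lamb survival is nearer 0.26 and the herd is declining by about six percent annually.

I would pool ewes and yearlings, subtract 0.75 times the previous October's lambs, and divide half the current lambs by the remainder. Multiplying by 0, 0.85 and 0.90 gives a top row here of 0, 0.163 and 0.173, recalculated within each bootstrap replicate. Before moving ewes, classify some groups closely from the ground. If yearlings make up around a fifth of the pool, keep the correction. If they really are near eight percent, drop it, re-estimate lamb survival and postpone removals.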